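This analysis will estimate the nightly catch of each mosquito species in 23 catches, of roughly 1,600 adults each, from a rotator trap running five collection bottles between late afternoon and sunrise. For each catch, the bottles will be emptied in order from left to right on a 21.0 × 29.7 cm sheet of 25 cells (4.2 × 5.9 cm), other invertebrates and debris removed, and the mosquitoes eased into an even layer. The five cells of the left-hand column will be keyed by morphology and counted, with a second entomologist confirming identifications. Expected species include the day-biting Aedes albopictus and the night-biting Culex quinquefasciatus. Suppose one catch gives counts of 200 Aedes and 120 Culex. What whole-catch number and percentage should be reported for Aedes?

Scaling five cells to 25 would give 1,000 Aedes among 1,600 mosquitoes, or 62.5%. That calculation assumes that a mosquito's chance of reaching the left-hand column is unrelated to its species.

An Aedes albopictus female seeks a host in late afternoon, so she is likely to enter the first bottle. A Culex quinquefasciatus female flies after dark and mostly enters later bottles, with some further Aedes arriving around sunrise. Each stays with the others caught in her time interval. When the bottles are emptied from left to right, the afternoon Aedes lands on the left and the night-flying Culex further across. Removing debris and easing the insects into an even layer moves each only a short distance, so the sheet remains roughly a timeline of the night.

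The left-hand column is therefore approximately the earliest fifth of the catch, when Aedes is most favoured. The resulting error could be severalfold. As an illustration, if the other 1,280 mosquitoes were 10% Aedes, the true total would be about 330, or 21%. Finding exactly 320 insects in the column shows only that the layer is even, and the second entomologist confirms only their identities. Repeating the procedure over 23 catches repeats the bias.

No whole-catch Aedes number or percentage should be reported from these counts, and 1,000 and 62.5% would very probably be substantial overestimates. The data establish only 200 Aedes among 320 examined, a minimum of roughly 12.5% of the catch. The whole catch should be recombined, gently but thoroughly mixed, respread and counted in five randomly chosen cells. If the sheet is still undisturbed, an alternative is to count one or two random cells in each remaining column, scale each column separately and add the 200 already found.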